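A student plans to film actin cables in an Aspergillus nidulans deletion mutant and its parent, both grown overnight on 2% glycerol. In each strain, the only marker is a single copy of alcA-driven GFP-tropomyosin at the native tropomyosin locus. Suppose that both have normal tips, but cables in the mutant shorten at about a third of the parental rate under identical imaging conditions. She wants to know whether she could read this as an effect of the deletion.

A cable's measured rate can depend on the dose of its label, because any actin-binding probe can disturb actin when there is too much of it.

**1. When does growth on glycerol put such rates in doubt?**

It does so when A. nidulans expresses Lifeact from an ectopically integrated alcA construct. Derepression can then supply enough probe to stabilize cables and slow them about sixfold, even in healthy-looking colonies. For those strains, the starting medium is 2% threonine plus 0.01% glucose, which lowers expression.

**2. Does that concern apply to these two strains?**

No, it does not. Their marker is single-copy GFP-tropomyosin at its native locus, for which glycerol gives expression matching that of the native promoter. Moving to the threonine mixture would only leave her without clear cables to track.

**3. How should she read the slower shortening?**

She should read it in the ordinary way, using cables that stay in focus and checking that the difference holds across independent cultures. If it does, she should keep the glycerol data and conclude that cables shorten more slowly in the mutant.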